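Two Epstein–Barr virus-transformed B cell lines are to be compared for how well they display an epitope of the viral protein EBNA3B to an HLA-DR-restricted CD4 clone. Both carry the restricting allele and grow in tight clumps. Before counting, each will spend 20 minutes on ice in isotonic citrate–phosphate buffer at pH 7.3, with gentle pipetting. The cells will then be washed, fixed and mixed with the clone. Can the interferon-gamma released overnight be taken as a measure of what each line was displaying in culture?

Start from how the signal arises. The clone meets peptide bound to HLA-DR, an MHC class II molecule, and secretes interferon-gamma. Below saturation, more display gives more cytokine. We can therefore write the reading as R = B + f(kD), where B is background, D is display in culture, k is the fraction that survives handling, and f is the clone's rising response curve.

Comparing D through R requires that handling leave the epitopes in place. That condition fails when Epstein–Barr virus-transformed B cells spend 20 minutes on ice in citrate–phosphate at pH 3.1. The cells survive, but T cell-detectable epitopes vanish from class II as well as class I. With k near zero, an immediate reading says little about earlier display.

Here the buffer is at pH 7.3. The cells never meet acid, so that loss does not enter the calculation, and R − B reflects their display in the usual way.

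Use equal numbers of fixed targets, keep responses below saturation, and subtract the response to matched antigen-negative cells. Then compare the two lines directly.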